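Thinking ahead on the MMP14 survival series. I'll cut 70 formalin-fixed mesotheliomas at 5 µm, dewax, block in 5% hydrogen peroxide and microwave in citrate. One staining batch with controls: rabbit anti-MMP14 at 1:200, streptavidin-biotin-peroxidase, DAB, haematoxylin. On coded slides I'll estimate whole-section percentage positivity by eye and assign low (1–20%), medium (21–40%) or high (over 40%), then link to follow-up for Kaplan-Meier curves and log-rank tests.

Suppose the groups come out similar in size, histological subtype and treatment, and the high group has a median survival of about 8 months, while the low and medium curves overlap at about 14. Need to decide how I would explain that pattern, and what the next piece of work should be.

Could scoring by eye produce this? Another observer might move some tumours across the 20% or 40% boundaries, but to create a survival gap my errors would have to track outcome. The slides are coded and stained together, so misplacing borderline cases would tend to blur a difference. It is not a plausible source of a six-month gap.

Subtype and treatment are balanced, so neither readily explains it. With about 23 patients per group, the medians will be imprecise, and I'll report the log-rank result with a hazard ratio and confidence interval. Overlapping low and medium curves suggest that risk is concentrated above 40%, although these numbers cannot establish a sharp threshold. MMP14 degrades collagen and activates MMP2, making greater invasiveness a plausible, untested mechanism.

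I would report that high MMP14 expression is associated with shorter survival in this series, about 8 versus 14 months. The next job is to test the same 40% cutoff in a larger, independent cohort, using a Cox model that includes stage, age and performance status.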